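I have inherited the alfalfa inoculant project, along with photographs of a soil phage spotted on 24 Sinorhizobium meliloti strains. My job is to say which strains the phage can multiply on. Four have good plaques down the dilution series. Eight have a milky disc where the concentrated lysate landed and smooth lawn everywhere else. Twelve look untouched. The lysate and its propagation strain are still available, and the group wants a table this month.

Most people would count the four with plaques and mark everything else negative. But what would I be claiming about the eight? An enzyme thinning their surface polysaccharide could leave those discs. So could real replication that is too slow to produce plaques before the lawn matures. More identical plates won't tell me which, so I need to count progeny.

I'll give exponential cultures of all eight roughly one phage per ten cells, take starting titres, and shake them for 24 hours at 28 °C. Alongside go phage in medium, phage with the propagation strain, and each strain uninfected, in case it releases phage of its own. Then I'll remove the cells, titrate on the propagation strain and work out log10(final/starting titre).

I want duplicates on two separate days, with rises beyond my titration error and any drift in medium alone. Marginal ones get repeated. Strains that pass join the table as hosts by broth assay, and the others get "no amplification detected under these conditions". For today, all eight are undetermined.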